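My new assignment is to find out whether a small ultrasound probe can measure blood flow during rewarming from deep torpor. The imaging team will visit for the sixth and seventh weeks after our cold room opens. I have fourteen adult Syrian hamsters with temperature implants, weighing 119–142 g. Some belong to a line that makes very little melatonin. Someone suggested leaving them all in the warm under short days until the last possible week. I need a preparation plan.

I need a period of cold followed by a food shortage. Winter conditions with unlimited food take roughly three months, so the visitors would probably see no torpor. Reducing rations after acclimation should bring onset to about day 31.

I won't substitute warm short days for time in the cold. With just one cold week before restriction, I should expect about half of ordinary hamsters to stop cycling, probably for lack of developed brown fat. Melatonin-deficient animals are more vulnerable and could die. They need longer acclimation, so I'll leave them out of this deadline.

Before anything starts, I'll confirm that our approval names food restriction in the cold, and settle with the vet how much weight loss or time in torpor triggers rewarming and refeeding.

From day 0 through day 20, each hamster gets its own cage at 5 °C, eight hours of light and normal food. Water is never withdrawn. My target is 115–135 g on day 21. Those over 140 g often fail to hibernate properly, so heavier animals get roughly 8–10 g daily, tuned to their weights.

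On day 21 I'll pick out the hoards, leave the nests intact and serve 10 g. Day 22 gets 5 g, and every later day gets 3 g.

I can't tell whether the established ration means chow or sunflower kernels, about 11 versus 17 kcal daily, and the timings come from only one laboratory. I'll try one food in a few animals, judging weight loss, onset and recovery from bouts.

Hourly temperatures will satisfy the 90-minute maximum interval. I'll note entry separately from successful cycles, and choose animals for imaging once they have rewarmed spontaneously. Every torpid hamster gets five minutes of breathing observation daily, with an immediate veterinary call if I see none.

This will do for testing a probe. I would need another plan for other species or weights, for spontaneous onset, or for blood-flow questions that underfeeding could distort.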